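Markers regarded as specific often turn out to cover cells that nobody originally checked. In fly larvae, two genetic drivers named for GABA-releasing neurons each label other cells too, and one includes growth-regulating insulin-producing cells. Knocking down a gene with either can alter body size, yet their agreement does not implicate GABA neurons. Several imperfect labels can concur without identifying the cells responsible.

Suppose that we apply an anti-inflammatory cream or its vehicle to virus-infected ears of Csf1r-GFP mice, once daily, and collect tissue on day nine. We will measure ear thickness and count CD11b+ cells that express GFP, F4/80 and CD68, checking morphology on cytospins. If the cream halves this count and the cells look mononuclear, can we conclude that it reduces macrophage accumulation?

This conclusion draws its strength from agreement among conventional identifiers. Any second population sharing them all will be included, and its changes will be ascribed to the first.

The macrophage features correspond to the fly drivers, and the overlooked cells are Ly6G+. In infected ear skin these cells, probably not of monocyte origin, can show all four features and outnumber monocytes in the second week. The cream could halve the count while leaving macrophages untouched. Neither concordance nor late timing justifies the name, so proceed as follows.

1. Stain both groups for Ly6C and Ly6G. Use clone 1A8, since Gr-1 recognises both.
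2. Count Ly6C+Ly6G− and Ly6C+Ly6G+ singlets separately, then examine macrophage markers within each.
3. Check ambiguous subsets in separate CX3CR1 reporter mice.
4. Claim fewer monocytes/macrophages only if the Ly6G− subset falls. Without Ly6G data, report fewer CD11b+ myeloid cells and list their markers.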